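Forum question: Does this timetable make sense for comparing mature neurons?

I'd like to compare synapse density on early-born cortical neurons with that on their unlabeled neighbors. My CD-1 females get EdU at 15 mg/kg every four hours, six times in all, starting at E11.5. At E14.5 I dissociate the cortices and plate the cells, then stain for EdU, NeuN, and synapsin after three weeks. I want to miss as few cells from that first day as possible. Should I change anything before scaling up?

**Best answer:** Keep your timetable. Close spacing is the usual way to reduce the chance that a progenitor gets through S phase between pulses.

You may hear that this regimen is disastrous at E11.5–E12.5. That warning applies when the mother has to deliver and raise the litter, because almost all pups can be stillborn or abandoned. People who need adult mice therefore use four doses of 15 mg/kg, six hours apart, and check coverage afterward.

You take the tissue at E14.5, and your neurons mature in a dish. Perinatal loss cannot affect your yield, so there is no reason to widen the gaps on that account.

Give all six injections, plate as usual, and calculate the labeled fraction as EdU and NeuN double-positive cells divided by all NeuN-positive cells. Include cultures from vehicle-injected dams and compare viability, neurite growth, and overall synapse density, since EdU can still be toxic to cells. Remember also that labeled progenitors keep dividing, so some positive neurons will have been born after your window.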